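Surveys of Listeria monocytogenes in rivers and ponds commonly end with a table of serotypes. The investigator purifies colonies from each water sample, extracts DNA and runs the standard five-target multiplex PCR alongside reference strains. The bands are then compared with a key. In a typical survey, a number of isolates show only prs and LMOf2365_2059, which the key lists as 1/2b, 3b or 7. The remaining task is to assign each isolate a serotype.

This pattern is provisional, because the PCR detects marker genes that can be gained or lost without changing the antigens. It also occurs in ST782, a 4b clone lacking LMOf2365_1900, and in 1/2a strains that have lost lmo0737 and acquired LMOf2365_2059. Both inhabit surface water, so following the key can overcount 1/2b. Repeating the PCR merely reproduces the same correct bands. Before entering a serotype, sequence the isolate and cluster it with references of known serotype by core-genome multilocus sequence typing, or test it with full O and H antiserum panels.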